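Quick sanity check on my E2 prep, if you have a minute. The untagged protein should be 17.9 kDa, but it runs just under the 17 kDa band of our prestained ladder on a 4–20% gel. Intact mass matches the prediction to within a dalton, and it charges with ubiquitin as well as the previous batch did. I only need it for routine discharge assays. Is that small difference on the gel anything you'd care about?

No, I wouldn't care about that. An intact mass within a dalton is far stronger evidence than gel mobility, and it rules out truncation of the species you measured. With charging as good as the previous batch, you have the right protein and it works.

Prestained ladders give only approximate sizes, because the attached dye alters migration and the apparent weights shift with the gel and buffer system. Small proteins also commonly run a kilodalton or two from their predicted size, depending on how they bind SDS.

Go ahead with the discharge assays. Just note where this batch runs so you can recognise the free E2 band, and use non-reducing sample buffer for the time points, since DTT or mercaptoethanol will cleave the thioester you are following.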